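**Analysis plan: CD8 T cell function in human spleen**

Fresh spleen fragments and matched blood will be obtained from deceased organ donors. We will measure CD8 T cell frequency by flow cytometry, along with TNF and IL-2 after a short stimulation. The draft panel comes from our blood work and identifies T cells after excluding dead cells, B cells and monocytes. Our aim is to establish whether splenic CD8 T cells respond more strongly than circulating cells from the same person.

CD14 will have its own channel, and the lineage dump will contain only CD19. In liver, some CD8 T cells carry CD14, apparently taken from myeloid cells, and are strong cytokine producers. If spleen is similar, dumping CD14 would depress splenic responses while barely affecting blood. Liver findings vary between laboratories and may not extend to spleen, so we will check every donor.

After Fc blocking, we will gate lymphocytes, strict singlets and live CD45-positive, CD19-negative, CD3-positive, CD8-positive cells. A fluorescence-minus-one control will then define the CD14-positive fraction, f, in fresh samples. To guard against monocyte doublets, these events must match other CD8 cells in size, CD45 and T-cell receptor staining.

The primary outcome will be the total response, fp + (1 − f)q, where p and q are the cytokine-positive proportions with and without CD14. We will also report both subsets, unstimulated values and f(p − q), the amount by which a dump would understate the response. Donor age, dissociation method and any freezing will be recorded.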